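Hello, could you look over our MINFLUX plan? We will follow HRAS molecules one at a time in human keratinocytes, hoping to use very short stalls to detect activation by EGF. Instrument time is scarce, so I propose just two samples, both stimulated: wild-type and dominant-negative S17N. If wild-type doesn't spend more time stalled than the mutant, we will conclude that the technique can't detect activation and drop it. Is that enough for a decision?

Those two samples could make you abandon an assay that works. With KRAS in EGF-stimulated SW48 cells, inactive S17N is trapped for more of its time than the wild-type or oncogenic protein. If HRAS behaved that way, your test would fail even with wild-type responding perfectly well. The picture changes from one lab to another, and you have a different isoform and cell type, so spend your first session finding out how your control behaves.

Add an active mutant such as G12V, and choose cells with comparable expression of all three constructs. Take them out of serum for 1 hour.

Collect tracks from about 20 cells per construct, both before stimulation and around 3.5 minutes after 10 nM EGF. Since you acquire molecules sequentially, use several dishes to keep the time window narrow. Whatever else you trim, keep the unstimulated wild-type recording. It lets you tell a missing response from a high control.

Apply one definition of a stall throughout, and calculate stalled time as a fraction of observed time for each cell. Then see whether S17N lies clearly above starved, unstimulated wild-type.

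If it stays low at both times, you have grounds to keep it. If it is high, unstimulated wild-type is a reasonable reference. For one that can receive EGF like the other samples, give wild-type cells 100 nM cetuximab 12 hours ahead, and keep it in the starvation and imaging media. With either replacement, confirm activity by pulling down GTP-bound HRAS from sister dishes.

Book time for three constructs at two time points, and keep the technique if stalling rises with activation above the reference you have checked.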